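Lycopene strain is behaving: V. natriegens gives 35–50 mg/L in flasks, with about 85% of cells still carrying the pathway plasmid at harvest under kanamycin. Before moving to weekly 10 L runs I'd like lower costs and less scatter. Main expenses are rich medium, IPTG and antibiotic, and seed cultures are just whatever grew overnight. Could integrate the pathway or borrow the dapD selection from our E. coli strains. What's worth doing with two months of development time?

I'd spend the time on seeds and medium and keep the plasmid. At 85% retention, perfect stability would gain you only around 18%.

1. Standardise the seed in weeks one and two. Overnight cultures of this organism spend variable hours in stationary phase, which is your likeliest source of scatter. Freeze single-use vials, grow for two to four hours, inoculate at OD 0.05 and induce at a fixed OD.
2. Cut medium costs in weeks three to five. Compare your broth in triplicate with buffered mineral medium containing 15 g/L NaCl, 10 g/L glucose or glycerol, and 0, 2 or 5 g/L yeast extract. Judge by cost per milligram of lycopene.
3. In week six, try 0.05, 0.1 and 0.3 mM IPTG, and kanamycin in the seed only. If titre holds, drop it from production.
4. Finish with two 10 L runs at pH 7, keeping dissolved oxygen above 30% and feeding carbon slowly to limit acetate.

Borrow dapD selection only if titre collapses without kanamycin and you must eliminate it, since it needs a newly validated host. If you do, introduce the dapD plasmid before deleting the chromosomal gene, because added DAP may not rescue the mutant in V. natriegens, possibly owing to poor uptake. A parallel empty-vector deletion on DAP will check that. Integration suits much longer cultures, but the lower copy number usually means retuning expression.

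Extract one culture in triplicate first, in dim light. Lycopene degrades readily, so some scatter may come from the assay.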